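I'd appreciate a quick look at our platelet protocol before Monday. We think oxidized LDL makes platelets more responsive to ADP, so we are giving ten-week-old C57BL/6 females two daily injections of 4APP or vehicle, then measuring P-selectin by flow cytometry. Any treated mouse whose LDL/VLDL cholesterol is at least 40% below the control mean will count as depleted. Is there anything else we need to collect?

Your mice could pass that threshold with their oxidized LDL intact. Although 4APP may remove half the LDL, what remains can carry nearly twice the oxidation, so the total barely moves. Support for this is slim, which makes a pilot worthwhile.

First, save separate plasma with EDTA and antioxidants. Next, dot equal volumes and detect oxidized phospholipids with E06. Define depletion as a loss of signal per mL larger than technical and control variation. If none appears, tackle oxidation itself by testing 4APP against vehicle within Nox2 knockouts, then repeat the blot.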